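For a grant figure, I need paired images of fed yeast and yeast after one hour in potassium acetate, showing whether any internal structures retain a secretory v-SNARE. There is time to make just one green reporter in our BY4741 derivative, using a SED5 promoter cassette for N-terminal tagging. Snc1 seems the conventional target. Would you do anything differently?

I would aim that cassette at the SNC2 locus. After an hour in acetate, nearly every cell with weakly expressed GFP-Snc1 will look diffuse, and reviewers would mistakenly infer that the structures had vanished. With a single GFP on Snc2, the same treatment leaves a few enlarged, brightly labelled puncta. The difference is unexplained, but you can use it without knowing the mechanism. Drs2-3xmCherry is a workable partner for identifying those puncta as trans-Golgi. Make GFP-Snc2 your one green reporter, and name Snc2 explicitly in the caption.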